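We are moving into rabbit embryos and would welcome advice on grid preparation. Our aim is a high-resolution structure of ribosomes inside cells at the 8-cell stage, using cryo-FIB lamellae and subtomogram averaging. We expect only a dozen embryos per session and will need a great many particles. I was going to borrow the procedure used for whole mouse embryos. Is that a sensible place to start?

I would start with separated cells and much less cryoprotectant. In CD-1 mice, 6/8-cell blastomeres about 35 µm wide vitrify reliably in 2.33% each of DMSO and ethylene glycol, against 7.5% each for whole embryos. They allow automated milling and provide more lamellae and better contrast. The lighter dose may well improve the images, but much of that benefit could belong to hardware and milling. Neither the dose for rabbit cells nor a resolution gain for ribosomes is established, so build a comparison into your first session.

1. Remove the zona and any mucin coat. Treat with 0.5% trypsin and 1 mM EDTA at 37°C, for 2 minutes or less.
2. Halt digestion with a wash in 4% BSA and 0.5 mM EDTA, then pipette the cells apart. The mouse bore is 50 µm, which you should widen if your cells are too large for it.
3. Reaggregate some cells and compare their blastocyst formation with that of undissociated, zona-free embryos to check for damage.
4. Put the others in KSOM with 1.75% of each cryoprotectant for 3 minutes. Move half to 2.33% each and half to 7.5% each for another 3 minutes. Don't freeze from 1.75%, which is inadequate even for mouse cells.
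5. Place the cells on 200-mesh gold R2/2 grids, leaving gaps to help them vitrify. Blot for 6 seconds and plunge, ideally on a Leica EM GP2, within about 10 minutes of starting dissociation.
6. Run the same automated milling program on several cells per dose. Use one microscope, matching thickness, defocus and settings.
7. Have someone unaware of the doses rate both ice and ribosome contrast. Ice alone cannot expose an unnecessarily high dose.

Should the low dose leave crystalline ice, try 3.5% each. Should contrast be comparable, stay with a reliably vitreous dose and refine your milling and imaging. If the 2.33% cells are vitreous and consistently clearer, collect your dataset that way.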